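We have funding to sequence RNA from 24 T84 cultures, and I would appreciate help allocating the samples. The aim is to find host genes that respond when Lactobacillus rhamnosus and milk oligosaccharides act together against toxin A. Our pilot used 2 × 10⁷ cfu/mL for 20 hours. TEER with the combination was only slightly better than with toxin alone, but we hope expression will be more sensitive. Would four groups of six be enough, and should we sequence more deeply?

Hold the sequencing until you have a condition that clearly protects. At your inoculum the joint effect may already have vanished, and deeper reads would then describe a failing barrier in greater detail.

First run a TEER plate spanning 10³ to 10⁸ cfu/mL in tenfold steps, expecting the useful region near 10⁵. Give washed bacteria, with or without oligosaccharides, two hours before toxin. Include challenged wells with no treatment, oligosaccharides alone and a 20% MRS reference. Taking R as final TEER over baseline, compute 100 × (R_test − R_toxin)/(R_reference − R_toxin). Find where combined protection most exceeds the two individual values added together, and reproduce it, because the low optimum is not established across strains.

Don't substitute a tolerance check or pH cutoff. Too many bacteria can look harmless without toxin, while an effective dose can bring the medium to pH 5.

Then sequence five independent replicates each of vehicle, bacteria, oligosaccharides and combination at that inoculum, all challenged, and test the interaction term. Use the remaining four samples for challenged, pH-matched lactic acid controls, to identify responses to acidity.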